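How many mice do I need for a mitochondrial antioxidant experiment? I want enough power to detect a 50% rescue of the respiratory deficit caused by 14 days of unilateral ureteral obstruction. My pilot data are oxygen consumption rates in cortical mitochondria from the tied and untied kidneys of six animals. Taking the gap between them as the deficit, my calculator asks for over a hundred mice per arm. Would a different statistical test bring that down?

After two weeks of obstruction, mitochondria in the untied kidney can also be substantially impaired. Your gap omits whatever loss the kidneys share, so your rescue target may be far too small, and no test repairs that. Repeat the pilot with time-matched sham surgery, assaying all three kidney groups together at matched protein. Define the deficit as sham minus obstructed, then power for half of it using between-animal variance, allowing for the pilot's uncertainty. Keep shams in the treatment experiment, because a drug that helps both kidneys could leave their gap unchanged.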